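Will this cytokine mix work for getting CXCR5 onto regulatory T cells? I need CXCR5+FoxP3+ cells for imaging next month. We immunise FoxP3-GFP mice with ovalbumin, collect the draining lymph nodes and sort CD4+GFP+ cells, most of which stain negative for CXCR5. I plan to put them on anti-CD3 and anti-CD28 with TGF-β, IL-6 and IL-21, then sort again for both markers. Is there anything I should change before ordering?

Best answer: The usual way to drive CXCR5 is with IL-6 and IL-21, and its flaw is that these cytokines erode FoxP3 that was induced in culture. Starting from naive mouse CD4 cells, you would end up with few FoxP3+ cells. Those are better given only TGF-β, anti-IFN-γ and anti-IL-4 from activation, with IL-2 neither added nor blocked, for 3.5 days.

Your cells, though, are Tregs sorted from immunised mice. They acquired FoxP3 in the animal, and such cells keep it and gain CXCR5 when given IL-6 and IL-21 with TGF-β. Go ahead and order your mix.

Check the purity of the first sort, stimulate the cells as planned, and keep a well without IL-6 and IL-21 as a baseline for CXCR5. A small pilot will settle the doses and the harvest day. Then sort the live CXCR5+GFP+ cells for imaging. Fix a spare aliquot and stain it for intracellular FoxP3, as you would with any reporter strain, because GFP can outlast the protein.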